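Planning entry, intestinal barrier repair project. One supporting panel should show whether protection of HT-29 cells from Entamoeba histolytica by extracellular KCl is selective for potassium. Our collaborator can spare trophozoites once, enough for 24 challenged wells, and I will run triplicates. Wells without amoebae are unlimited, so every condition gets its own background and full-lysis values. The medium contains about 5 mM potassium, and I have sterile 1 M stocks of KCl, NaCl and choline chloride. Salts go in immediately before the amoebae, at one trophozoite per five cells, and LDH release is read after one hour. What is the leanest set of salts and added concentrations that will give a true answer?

Twenty-four wells in triplicate give you eight conditions, and one must be amoebae without added salt. The usual test of selectivity compares KCl with equal NaCl, which matches the added chloride, ionic strength and osmolarity. It works best when the salt load itself does little. Here the salt also reaches an amoeba, which must move and attach to kill.

That makes concentration important. Adding 50 mM of either salt adds nearly 100 mOsm, about a third of the medium's total, and risks slowing the amoebae. If both salts then suppress killing, a real potassium effect could be hidden. A single low dose could instead be too weak, and you cannot repeat the experiment. Additions of 10, 25 and 50 mM raise potassium roughly three, six and elevenfold, covering mild to substantial osmotic loads.

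Does choline earn its wells? If NaCl protected as well as KCl, choline could help explain why, but you would already know that protection was not selective at that dose. If KCl protected better, NaCl would already have excluded chloride and osmolarity as the whole explanation. Choline can also affect potassium channels and cholinergic receptors, so those wells are better spent on concentration.

Salt could alter spontaneous leakage or LDH activity, but your matched background and full-lysis wells correct for both. One hour leaves little time for growth differences, and the largest addition dilutes the medium by only 5%, equally for both salts.

Run no added salt, plus KCl and NaCl each at 10, 25 and 50 mM added, using 21 challenged wells. Leave out choline. Call protection potassium-selective only at doses where KCl lowers corrected LDH release clearly below both no added salt and matched NaCl. I am fairly confident this range will reveal any substantial selectivity, though triplicates could miss a small difference.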